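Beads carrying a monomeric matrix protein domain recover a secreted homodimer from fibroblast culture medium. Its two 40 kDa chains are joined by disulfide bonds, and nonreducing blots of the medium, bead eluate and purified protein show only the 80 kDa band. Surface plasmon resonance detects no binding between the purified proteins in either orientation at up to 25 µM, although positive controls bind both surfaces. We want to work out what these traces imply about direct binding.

Begin with what each assay samples. A pull-down selects among all the forms in a mixture, whereas the chip tests the form that was purified. For a noncovalent dimer these can differ: the beads may capture free subunits through an interface that is buried in the purified protein, whichever partner is immobilized.

Next, response is proportional to surface mass. If an oligomer of n subunits gives response R and is tethered once, dissociation leaves R/n. With one site per subunit, it follows that:

Rmax = (R/n) × bait mass / subunit mass.

Hence a noncovalent dimer that tests negative deserves a short acid pulse, a check that R has halved, and another bait series.

That argument requires free subunits to have been available to the beads. Here the chains are disulfide-linked, and even the captured material is entirely dimeric. Both assays therefore saw the same form. Acid would not break those bonds in any case.

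The ordinary reading stands. Report no detectable direct binding over the tested range, and drop the candidate as a direct partner.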